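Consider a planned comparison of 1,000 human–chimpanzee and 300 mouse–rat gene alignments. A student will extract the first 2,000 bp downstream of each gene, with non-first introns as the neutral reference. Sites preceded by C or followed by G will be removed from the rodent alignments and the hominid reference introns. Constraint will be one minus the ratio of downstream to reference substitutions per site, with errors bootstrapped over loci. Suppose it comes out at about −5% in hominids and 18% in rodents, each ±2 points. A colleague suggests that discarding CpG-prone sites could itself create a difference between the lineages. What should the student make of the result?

Your colleague's concern could apply if the discarded sites held most of the functional sequence. The filter removes roughly 40% of positions, but regulatory elements contain both retained and discarded sites. Applied evenly, it might shift constraint by a few points, but is unlikely to create a 23-point gap.

As described, however, it is applied unevenly. Both rodent classes are filtered, whereas hominid downstream sequence keeps its CpGs and is compared with introns stripped of them. CpGs make up only about 2% of bases but mutate roughly ten to fifteen times faster, and at 1% divergence they are far from saturated. They would raise downstream divergence by roughly 20–30%. A true constraint of 18% would then read as one minus 0.82 times 1.2–1.3, or about +2% to −7%. That covers the observed −5%, and bootstrapping cannot detect this bias.

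The student should not infer a lineage difference or accelerated hominid evolution. The rodent 18% stands, but the hominid figure needs recalculating with the same filter on downstream and reference sites. I would expect it to become positive, roughly 10–20%, removing much or all of the gap.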